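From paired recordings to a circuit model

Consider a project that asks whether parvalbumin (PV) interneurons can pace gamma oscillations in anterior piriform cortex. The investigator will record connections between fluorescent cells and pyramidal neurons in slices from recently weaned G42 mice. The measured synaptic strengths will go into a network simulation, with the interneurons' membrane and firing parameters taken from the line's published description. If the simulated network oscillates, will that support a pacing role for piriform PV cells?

Begin by patching about five labeled piriform cells and five labeled neocortical cells in the same slices, comparing input resistance, spike width and maximum rate. The line's fast-spiking description comes from neocortex. In young anterior piriform cortex, G42 cells adapt strongly and have roughly seven times the resistance, nearly three times the spike width and a third of the maximum rate. The proposed model would join one population's synapses to another's excitability, so its oscillation would not support the conclusion.

Published parameters are usable when both groups match them. When both deviate, examine technique, age and the line. When only piriform deviates, fit the model to local measurements and stain for PV.

Correct parameters still do not make these cells representative. They are probably a small, distinct population, and even a reporter that fires as expected needs its density and firing compared with local Cre-labeled cells. For a claim about piriform PV cells generally, collect both synaptic and intrinsic measurements from PV-Cre animals, and confirm the labeling by staining.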